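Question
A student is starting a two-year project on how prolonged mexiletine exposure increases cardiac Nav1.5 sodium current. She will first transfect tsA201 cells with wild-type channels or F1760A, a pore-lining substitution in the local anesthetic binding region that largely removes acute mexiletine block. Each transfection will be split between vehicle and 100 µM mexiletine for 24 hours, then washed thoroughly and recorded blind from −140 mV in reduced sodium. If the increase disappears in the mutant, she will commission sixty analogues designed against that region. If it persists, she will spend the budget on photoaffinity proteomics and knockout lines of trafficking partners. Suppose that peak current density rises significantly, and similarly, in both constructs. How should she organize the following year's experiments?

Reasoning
Her decision rule points to proteomics, but it depends on the mutant showing that the drug acts somewhere else, so that inference deserves a test before she spends the budget.

Recording artifacts seem an unlikely explanation. Splitting each transfection controls for expression differences, reduced sodium improves voltage control, and holding at −140 mV largely removes differences in availability. Residual drug could understate the wild-type increase, but thorough washing makes that a minor concern, and it would not create an increase in the mutant. I would accept the effect as real.

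The weaker step is treating loss of block as loss of binding. From what I know of sodium channel pharmacology, this phenylalanine matters most for high-affinity, use-dependent block of open and inactivated channels. Weaker binding within the pore can survive its replacement. Acute block also reports on mature surface channels, whereas a drug acting as a folding chaperone would have 24 hours to bind immature channels inside the cell. Their conformation and drug contacts may differ, and partial occupancy might be enough to increase delivery. At 100 µM, even a considerably weakened interaction could give the full response.

Similar increases therefore fit both a different target and continued binding in the same region. They suggest that the increase does not require strong acute block, but they do not locate the site. If the pore is responsible, a year of trafficking knockouts could yield convincing hits simply because those proteins are needed to deliver any channel.

I am confident that this result cannot choose between her two programs, though unsure which mechanism will prove right. She should hold both purchases and spend the first two or three months measuring full concentration-response curves for the 24-hour increase in wild type, F1760A and a mutant with further substitutions in that region, such as at Y1767, provided it expresses adequately. A rightward shift or selective loss of the response would support commissioning the analogues. Overlapping curves, including at submaximal concentrations, would make proteomics the better bet, with knockouts reserved for the targets it identifies.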